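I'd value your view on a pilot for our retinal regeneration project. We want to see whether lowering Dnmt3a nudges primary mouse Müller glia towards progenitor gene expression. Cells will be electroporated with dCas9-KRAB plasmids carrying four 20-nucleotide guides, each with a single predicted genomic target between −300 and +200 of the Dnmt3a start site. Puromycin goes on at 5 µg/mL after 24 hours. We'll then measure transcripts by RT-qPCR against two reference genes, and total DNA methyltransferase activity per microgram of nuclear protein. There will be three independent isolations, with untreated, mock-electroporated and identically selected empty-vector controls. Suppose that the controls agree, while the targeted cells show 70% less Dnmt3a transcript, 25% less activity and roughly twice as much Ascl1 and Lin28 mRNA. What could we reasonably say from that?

dCas9-KRAB represses transcription locally, by building repressive chromatin around the site its guide specifies. Could it also silence Dnmt1 or Dnmt3b? That would require binding near their promoters, but your guides each have one predicted target, and both genes lie on different chromosomes from Dnmt3a, beyond any local spreading. Direct repression is therefore unlikely, and any adjustment in their expression after Dnmt3a falls would itself be a consequence of the knockdown. The agreement among your controls also argues against electroporation or puromycin as the cause.

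The numbers fit together well. A 70% fall in Dnmt3a transcript can reasonably give only a 25% fall in total activity, because the other methyltransferases, especially Dnmt1, still contribute.

If the three isolations agree, you can say that Dnmt3a knockdown lowers methyltransferase activity and roughly doubles Ascl1 and Lin28 mRNA in cultured Müller glia. That is the modest shift towards progenitor gene expression your pilot was looking for, and it justifies going on to examine protein levels, proliferation and neurogenic potential.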